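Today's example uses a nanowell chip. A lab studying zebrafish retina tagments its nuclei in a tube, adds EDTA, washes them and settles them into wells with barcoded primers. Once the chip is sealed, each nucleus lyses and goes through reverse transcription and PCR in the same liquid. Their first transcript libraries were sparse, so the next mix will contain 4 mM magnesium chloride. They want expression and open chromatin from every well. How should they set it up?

Before you seal that chip, get two suppressors into the mix. One is a decoy DNA duplex that your primers cannot amplify, at 1 µM in the well. The other is an oligonucleotide complementary to the Tn5 adapter, at 0.5 µM, with its 3′ end blocked against extension. Leave the magnesium at 4 mM.

Why bother, after EDTA and washing? Well, EDTA withholds magnesium without destroying Tn5, and washes seem to leave some enzyme and adapters behind. A sealed well, just like a droplet, traps them with freshly exposed DNA and plenty of magnesium. We think the enzyme cuts again and the adapters act as primers. If you watch only RNA, you will celebrate while your ATAC fraction of reads in peaks drops.

Either suppressor may suffice, and synergy is unproven. The amounts also come from droplets, so check them on your chip. Run 2 mM alongside 4 mM with nothing, decoy, blocker and both. Read equally deeply, you want the chromatin quality of 2 mM with the transcript yield of 4 mM. Retitrate if barcoding suffers.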